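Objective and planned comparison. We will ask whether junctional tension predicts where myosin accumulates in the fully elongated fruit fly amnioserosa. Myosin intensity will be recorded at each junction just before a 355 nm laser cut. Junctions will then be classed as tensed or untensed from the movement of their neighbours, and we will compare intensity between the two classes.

A quick split by direction would put nuclear injuries into the tensed class. Amnioserosa junctions mostly move toward a cut, and the occasional outward response coincides with cutting the underlying nucleus, although this rests on correlation alone. We will therefore image nuclei in a separate channel alongside junctions and myosin, and inspect stacks from before and after every cut. Nuclear hits will be tabulated separately and will not count as evidence of tension. Only outward responses with intact nuclei will enter the tensed class, and if that class is empty we will report this and omit the myosin comparison.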